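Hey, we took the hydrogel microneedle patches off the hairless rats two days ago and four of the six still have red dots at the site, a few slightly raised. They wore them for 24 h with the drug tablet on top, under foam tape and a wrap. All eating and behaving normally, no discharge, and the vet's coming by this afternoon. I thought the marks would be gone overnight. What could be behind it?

Most likely it's mild local irritation from the needles sitting swollen in the skin for 24 hours under occlusion and pressure. Marks often fade overnight after short wear, but can take several days after a full day. Normal behaviour and no discharge are reassuring. Next time, loosen the wrap and try 6 to 12 hours if your dosing allows.

The next candidate is irritation from the drug or excipients entering the pores, which would call for a lower loading or a milder tablet. Check the pH of a tablet dissolved in a little water.

The raised dots could also hold retained needle tips. If you kept the arrays, inspect them under a microscope and see whether missing tips match the bumps. If so, wet the patch with saline before peeling slowly, and consider a more tightly crosslinked gel. Gantrez/PEG needles can shed tips under tablets rich in hydroxypropyl-β-cyclodextrin, so if tips are missing with that pairing, try citric acid crosslinked PVA/PVP. Infection is less likely, and tape irritation would follow the adhesive outline instead of forming dots.

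Before the vet arrives, photograph each site beside a ruler, score redness and swelling from 0 to 4, and weigh the rats. Repeat daily, and leave the skin free of creams and new patches. Have the formulation details ready and ask the vet to examine the bumps under magnification. Spreading redness, heat, pus, ulceration, persistent scratching or weight loss needs a same-day call. Simple irritation should be clearly fading over the next few days. If bumps last beyond a week, ask about histology to look for fragments.

For the next run, first apply the full patch to excised skin for 24 hours and confirm that the needles come out whole. Then, if your protocol covers it, compare the array alone, with a placebo tablet and with the drug tablet, scoring at removal and 24, 48 and 72 hours later. Similar marks throughout point to the array or wrap, while differences implicate the excipients or drug. If wear time proves the problem, fall back on shorter applications at rotating sites.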